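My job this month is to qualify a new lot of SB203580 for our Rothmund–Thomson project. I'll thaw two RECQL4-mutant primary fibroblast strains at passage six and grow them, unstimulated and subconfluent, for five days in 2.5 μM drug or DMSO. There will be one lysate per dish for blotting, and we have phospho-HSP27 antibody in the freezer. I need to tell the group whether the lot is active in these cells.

That antibody could condemn a good lot. Young, cycling RTS fibroblasts keep their Ser82 phospho-HSP27 at this dose, even as activated MK2 is lost. I should probe for total MK2.

I'll replace the drug every day and compare each strain with its own DMSO dish, looking for the upper band of the doublet to go and the lower to stay. To avoid mistaking an isoform for the activated form, I'll confirm that phosphatase removes the upper band and that anisomycin, at 30 μM for 45 minutes, boosts it.

Is this certain to give me an answer? No. If the DMSO lane lacks the doublet, the blot says nothing about the lot. Even a clean result shows only that the drug acts. The lingering phospho-HSP27 might reflect a trace of p38 signaling or a separate route, and this blot can't choose between them.

Drug action is all I've been asked to establish, so I won't sacrifice selectivity by increasing the dose. I'll recheck the stock and dilutions if the verified band stays, and approve the lot if it goes.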